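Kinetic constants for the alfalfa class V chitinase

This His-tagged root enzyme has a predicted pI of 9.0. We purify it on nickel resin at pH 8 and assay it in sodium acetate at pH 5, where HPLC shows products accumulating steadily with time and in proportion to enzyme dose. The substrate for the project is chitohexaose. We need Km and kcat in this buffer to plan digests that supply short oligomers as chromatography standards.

Purification at pH 8 followed by assay at pH 5 becomes a concern when a chitinase seems unable to cleave Nod factors, since activity on chitin cannot validate that negative. Here the chitin oligomer is itself the substrate of interest, and its cleavage is already measurable. Keep the existing preparation and buffer.

1. Measure the enzyme concentration against BSA on a gel and convert it to molar units, because any error passes directly into kcat.
2. Choose chitohexaose concentrations on both sides of the expected Km, so that the data constrain both constants.
3. Stop reactions before 25% of the substrate is consumed, so that the measurements approximate initial rates.
4. Include an empty-vector preparation to account for any background hydrolysis.
5. Fit v = Vmax[S]/(Km + [S]), check that the curve follows the points, and calculate kcat = Vmax/[E].
6. Repeat with three independent purifications, since batches can differ considerably. Report the buffer, pH and temperature with the constants, as the values apply to those conditions.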